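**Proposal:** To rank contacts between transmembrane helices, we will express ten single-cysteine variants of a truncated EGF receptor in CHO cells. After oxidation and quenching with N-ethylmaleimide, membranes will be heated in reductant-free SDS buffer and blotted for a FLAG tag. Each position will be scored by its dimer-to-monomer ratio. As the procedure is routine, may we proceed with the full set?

**Review:** The score assumes that all the receptor ends up in one of two places, although the buffer has been weakened to keep a bond intact. Incomplete disassembly can leave a third pool, too large and varied to form a band, which need not draw equally on the other two. Should it take mostly monomer, a variant prone to clumping would be ranked as a close helix contact.

I cannot say that your receptor does this, but another membrane stub, the p75 C-terminal fragment, can smear and lose monomer when unreduced. Aggregation is the probable explanation, and thiol blocking cannot be relied on to prevent it. There, 1% β-mercaptoethanol clears the lane while the transmembrane Cys257 dimer survives.

Before collecting replicates, examine an uncropped blot of all ten variants. If none smears, proceed unchanged, because even 1% can break accessible disulfides. Otherwise, test 0%, 1% and 5% in well-separated lanes, dropping below 1% if dimers disappear. Your cysteines may differ in exposure, so confirm that each dimer tolerates the chosen concentration before using it across the set.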